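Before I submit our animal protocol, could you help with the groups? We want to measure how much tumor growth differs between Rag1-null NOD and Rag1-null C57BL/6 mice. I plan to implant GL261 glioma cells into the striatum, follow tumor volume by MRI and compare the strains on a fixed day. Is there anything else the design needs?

Your two intracranial groups are enough. An additional site is needed for general host comparisons with breast xenografts, where a real effect can go undetected in either the flank or the mammary fat pad. MDA-MB-231, for instance, shows its Rag1-null strain difference only in the flank. You are using GL261 in the brain, where it grows better in NOD than in C57BL/6. The difference you want to measure is visible at the natural site.

1. Choose the primary imaging day in advance, early enough that few animals should have reached a humane endpoint. Calculate group sizes from the smallest volume ratio that matters to you and your facility's variability.

2. Match the strains for age and sex, and house them under the same conditions.

3. Prepare one batch of cells. Alternate strains through each surgical session, and check viability at the start and end so that waiting time does not favor either group.

4. Use the same anatomical target, cell number, volume and injection rate in all mice. Standardize anesthesia and pain relief too.

5. Scan both strains on the same schedule with identical settings. Confirm placement on the first scan that shows the tumors, and apply exclusion rules written beforehand.

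6. Have someone outline the tumors on coded images. Coat color reveals strain during handling, but image analysis can still be blinded.

7. Monitor body weight and neurological signs, using the same humane endpoints for both strains. Record failed engraftment and early removals, since silently omitting them can distort the comparison.

8. Compare log volumes on the chosen day, and convert the difference to a NOD-to-C57BL/6 ratio with a 95% confidence interval. Use a model that accounts for repeated scans to compare growth over time.

Submit the protocol with the intracranial groups alone.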